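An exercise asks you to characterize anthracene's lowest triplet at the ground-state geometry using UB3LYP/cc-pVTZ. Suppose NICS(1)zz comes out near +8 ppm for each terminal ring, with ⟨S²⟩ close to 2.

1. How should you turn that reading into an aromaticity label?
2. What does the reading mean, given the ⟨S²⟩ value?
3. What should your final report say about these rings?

1. Run UHF with the same geometry and basis before choosing a label. Opposite signs, or either value near zero, make the label method-dependent.
2. It means weak antiaromaticity according to UB3LYP only. Even with clean spin, UB3LYP runs about 10–30 ppm above full π-space CASSCF for this state. CASSCF calls these rings nonaromatic, and UHF calls them weakly aromatic. The gap does not establish which is right.
3. Give both values, add CASSCF as a third opinion if affordable, and describe the terminal rings as method-dependent.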